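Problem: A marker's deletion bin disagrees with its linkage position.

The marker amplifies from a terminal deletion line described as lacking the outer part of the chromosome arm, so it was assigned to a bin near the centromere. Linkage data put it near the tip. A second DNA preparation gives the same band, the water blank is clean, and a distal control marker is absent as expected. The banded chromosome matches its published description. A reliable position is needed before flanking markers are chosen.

Likely cause: Deletion lines arise by chromosome breakage, and sometimes a small distal fragment rejoins the shortened arm without visibly changing its banding. Wheat 4AL-13 is an example. Markers on the fragment look proximal when that line is read alone. Every DNA preparation contains the fragment, and a single control marker usually lies outside it.

Remedy: Steps 2 and 3 matter most.

1. Confirm the arm with euploid, nullisomic and telosomic controls.

2. Score the original line together with at least two independent lines broken farther from the centromere, one of them only slightly farther. Use the full series for an important gene. Adding only a larger deletion is inconclusive, since a negative there resembles an ordinary position between the breakpoints.

3. Require a nested pattern. The marker is proximal only if the original line and all less deleted lines are positive. It is distal if the original line is negative and the series agrees.

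4. If the original line is positive while less deleted lines are negative, suspect a fragment and take the position from the remaining lines. Repeat the assays for an isolated exception. When many markers share the exception, record a rearrangement and give them a separate bin.

5. If you have many markers, rearrange the line order until nesting violations are fewest. Published fraction lengths can put close breaks in the wrong order, and lines with equal values can differ in content.

6. Compare the revised placement with an assembly, genetic map or radiation hybrid map. In polyploids, check homoeologs too. Distal wheat 4AL includes a segment from 7BS, so matches to 7AS and 7DS cast doubt on a proximal 4AL call.

Limits: Most lines show no such fragment, and the evidence is too limited to give a general error rate. One line can suffice once dense genotyping has verified its structure.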